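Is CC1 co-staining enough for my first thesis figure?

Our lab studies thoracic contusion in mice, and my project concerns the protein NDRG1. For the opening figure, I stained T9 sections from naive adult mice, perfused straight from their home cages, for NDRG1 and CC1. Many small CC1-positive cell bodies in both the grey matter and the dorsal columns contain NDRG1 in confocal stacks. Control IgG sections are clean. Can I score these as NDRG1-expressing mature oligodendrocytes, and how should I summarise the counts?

Best answer: Most people would start by counting CC1-positive cells and scoring the share that contain NDRG1, and that is the right approach for these sections.

The time to doubt that reading is in acutely injured grey matter. By 24 hours after a contusion, neurons near the lesion can become CC1-positive, so a signal in those cells needs independent markers, such as SOX10 and NeuN, before it can be assigned to oligodendrocytes. That labelling depends on injury. Your mice came straight from their cages with no lesion, so it gives you no reason to distrust CC1 in either region or to add stains.

Sample comparable fields in every mouse, mark the CC1-positive cell bodies first, and then score NDRG1 using a fixed threshold. Use individual optical planes to confirm that both signals belong to the same cell. Calculate a percentage for each region in each animal, and plot the animals as your replicates. You can describe the result as NDRG1 expression in mature oligodendrocytes of the uninjured thoracic cord.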